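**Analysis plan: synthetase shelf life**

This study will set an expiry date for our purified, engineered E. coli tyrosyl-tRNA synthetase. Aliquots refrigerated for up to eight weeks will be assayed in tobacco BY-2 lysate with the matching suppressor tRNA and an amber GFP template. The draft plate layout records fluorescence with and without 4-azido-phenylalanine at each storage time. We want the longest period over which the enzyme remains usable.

Every time point will also include reactions lacking only synthetase. Tobacco enzymes appear to charge this tRNA with the azide, so analogue-dependent fluorescence could outlast our enzyme and falsely extend its shelf life. Because that route is poorly characterized, we will measure it on each plate.

Using blank-subtracted readings, our endpoint will be (complete − synthetase-free)/reference, where the reference is GFP without an amber codon. Expiry will be based on the decline in this gain. An aliquot will count as demonstrably active only while its gain is reproducibly above zero.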